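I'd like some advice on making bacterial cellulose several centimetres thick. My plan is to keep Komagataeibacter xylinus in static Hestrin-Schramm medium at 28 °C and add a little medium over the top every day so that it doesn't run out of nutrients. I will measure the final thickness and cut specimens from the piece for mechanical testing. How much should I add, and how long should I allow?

The most important change comes before any feeding: fix a mesh at the starting liquid surface. If the pellicle floats freely, even a 1 mm daily addition submerges it, and you finish with a heap of sheets that aren't joined. When mesh stops the first pellicle from sinking, those same additions produce a thicker piece that holds together.

1. Work out the time and height. Growth runs just below 1 mm per day and can continue for at least three months, when you can expect roughly 8 cm. Choose a vessel with more headspace than your target thickness. Sizes from 250 mL to 10 L work.
2. Buy stainless steel mesh with an aperture of about 1 mm. The pellicle grows into it yet separates without much trouble. A 2 mm aperture holds so hard that you sacrifice more cellulose getting it off, and a 0.18 mm aperture gives no hold at all. Attachment may steady the pellicle during feeding, although it isn't proven necessary for a single slab.
3. Sterilise the mesh and mount it rigidly at the meniscus of the inoculated medium. Do this before a pellicle develops, and don't move it during the run.
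4. Let the first pellicle form in the mesh.
5. Feed from above once a day. For the volume in millilitres, multiply the liquid surface area in square centimetres by 0.1. This gives a depth of 1 mm, which works well enough to adopt. A surface of 120 square centimetres, for instance, takes 12 mL.
6. When the slab is thick enough, peel it away from the mesh, measure it, and cut your specimens.

For a first piece about 4 cm thick, install the mesh at inoculation, leave 7 cm above it, and book the incubator for eight weeks.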